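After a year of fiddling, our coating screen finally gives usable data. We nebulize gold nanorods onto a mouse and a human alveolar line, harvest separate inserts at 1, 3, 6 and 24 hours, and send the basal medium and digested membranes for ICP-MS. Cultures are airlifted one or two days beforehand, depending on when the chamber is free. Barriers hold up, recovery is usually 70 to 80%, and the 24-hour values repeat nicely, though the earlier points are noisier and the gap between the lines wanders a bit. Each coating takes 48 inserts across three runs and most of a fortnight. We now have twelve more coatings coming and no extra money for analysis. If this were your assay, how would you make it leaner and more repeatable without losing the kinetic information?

First I'd fix the airlift interval, say at 24 hours, by booking the chamber first and seeding to suit. Airlifted cells build their own surface liquid, whose depth can differ severalfold between lines and may change overnight. A deeper layer dilutes the rods and lengthens their path, which could shift early points while sparing the 24-hour value. That's my best bet for the wandering gap, though it's unproven and barriers also mature over those days. Sorting your existing results by airlift day will test the timing for free.

Measure depth once, on about ten unrinsed spares per line at exposure time, by pipetting off the liquid. Depth in µm is 10 × volume (µL) / area (cm²), with anything under about 10 µm too thin to collect. If the lines differ, match their depths and retest before attributing an early lag to the cells.

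To save work, stop harvesting separate inserts and follow each one through the whole time course. Move it into fresh warm medium at 1, 3, 6 and 24 hours, keep each basal fraction, and digest the membrane only at the end. Two inserts per line across three runs gives 12 inserts per coating instead of 48, and 60 ICP-MS samples instead of 96. Each curve also comes from one deposit on one monolayer, which should reduce the scatter.

If the early samples are near the quantification limit, drop the 1-hour collection, bringing you to 48 samples. Pooling duplicate membrane digests saves another six. Keep all three independent runs, and normalize to each run's deposited dose. A final apical wash on a few inserts may explain some of the missing gold.

You would lose the early cell-associated measurements, so reserve the full harvest, with separate apical washes, for the best two or three coatings. Before switching, run one familiar coating both ways, then repeat it periodically as a reference.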